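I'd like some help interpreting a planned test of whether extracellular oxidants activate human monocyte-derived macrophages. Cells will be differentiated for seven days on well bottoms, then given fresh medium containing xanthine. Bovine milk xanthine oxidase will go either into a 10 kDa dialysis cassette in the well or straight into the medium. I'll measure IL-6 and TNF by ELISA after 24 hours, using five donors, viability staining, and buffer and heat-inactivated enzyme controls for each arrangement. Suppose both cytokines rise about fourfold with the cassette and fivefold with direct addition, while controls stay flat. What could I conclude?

I first wonder whether enzyme could escape and act on the cells directly. Xanthine oxidase is roughly 290 kDa, far above a 10 kDa cutoff, so escape would require a damaged cassette or a loading spill. Reproducing most of the direct response that way across five donors seems very unlikely.

Could endotoxin in the enzyme explain it? It largely survives ordinary heat inactivation and forms aggregates that the membrane retains, so flat controls and a strong cassette response argue against that.

Then I ask what does cross. Superoxide dismutates too quickly to travel far, but hydrogen peroxide and urate both pass. Soluble urate is generally a weak stimulus for these cytokines on its own, so I favour peroxide. Adding clean catalase outside the cassette would test that assignment.

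Assuming viability holds, I would conclude that active xanthine oxidase stimulates IL-6 and TNF release through a diffusible product, most likely hydrogen peroxide, without needing enzyme contact or uptake. That supports your hypothesis, although the peroxide may well act after entering the cells. I wouldn't read fivefold versus fourfold as an additional contact effect, because the membrane slows both xanthine entry and peroxide delivery.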